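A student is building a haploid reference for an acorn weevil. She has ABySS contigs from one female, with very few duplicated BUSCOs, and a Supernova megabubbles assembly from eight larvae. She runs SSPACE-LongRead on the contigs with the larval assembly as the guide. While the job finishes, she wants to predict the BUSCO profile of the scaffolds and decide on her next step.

1. What profile should she expect?

Many or most complete BUSCOs will probably be falsely duplicated, though the amount depends on the pipeline. Clean contigs do not prevent the guide's alternative haplotypes from entering as separate loci.

2. Which guide would be better?

She should sequence one weevil and use just one of its two pseudohap2 exports.

3. When can she call that guide nonredundant?

She must first check duplicated BUSCOs, half-depth regions and length against a single-individual k-mer estimate. If allelic copies persist, she should run Purge Haplotigs and repeat those checks.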